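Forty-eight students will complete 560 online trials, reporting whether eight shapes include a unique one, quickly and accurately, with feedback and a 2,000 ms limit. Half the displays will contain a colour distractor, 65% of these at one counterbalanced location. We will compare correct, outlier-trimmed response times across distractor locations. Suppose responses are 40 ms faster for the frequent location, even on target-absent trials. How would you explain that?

Following the trials through, each student sees 280 distractors, 182 at the frequent location and 98 elsewhere. The first thing carried into each response is the previous display, and location repeats will favour the frequent position. About a third of its trials will immediately follow a distractor there, against a few percent elsewhere. To explain 40 ms alone, that repetition benefit would need to be roughly 130 ms, which is implausibly large. It may contribute a little, and dropping repeats will show how much.

Next, errors leave the analysis, so hasty answers could masquerade as efficient ones. However, students cannot know the distractor's location beforehand, so general haste affects both conditions. They would have to lower their decision threshold specifically on seeing it at the frequent location, despite feedback. That is unlikely, and error rates will reveal it, especially misses, since premature quitting favours “absent”. I would expect accuracy to be equal or better there.

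Finally, the deadline and trimming remove slow responses. These should be few, and losing more from the slower condition would shrink your effect.

I would explain the 40 ms as learned suppression of the frequent distractor location. Students come to give that position less attentional priority, so a colour singleton there interferes less. Its persistence on target-absent trials shows that the benefit doesn't depend on where the target appears or on competition with a target. These times alone won't distinguish less initial capture from quicker disengagement, but both amount to learned, location-specific distractor handling.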